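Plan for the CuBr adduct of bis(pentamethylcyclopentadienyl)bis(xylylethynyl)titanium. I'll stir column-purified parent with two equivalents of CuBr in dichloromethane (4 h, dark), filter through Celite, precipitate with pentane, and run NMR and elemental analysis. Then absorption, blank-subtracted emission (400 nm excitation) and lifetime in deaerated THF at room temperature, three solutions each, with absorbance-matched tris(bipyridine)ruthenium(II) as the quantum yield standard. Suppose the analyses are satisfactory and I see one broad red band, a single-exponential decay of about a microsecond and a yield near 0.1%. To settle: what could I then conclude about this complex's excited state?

Let's start by turning the measurements into rates. A yield of 0.001 divided by a lifetime of a microsecond gives a radiative rate of roughly 10³ per second, if the emitting state forms efficiently. That is far too slow for allowed fluorescence and suits phosphorescence. Nonradiative decay, at roughly 10⁶ per second, dominates.

With such weak emission, we should ask whether a trace impurity is responsible. Something absorbing 1% of the light and emitting with a 10% yield would do it, and could escape NMR and elemental analysis. But what would it be? The parent has been chromatographed, and alkyne-derived organics should emit at much higher energy. Excess CuBr is largely removed by filtration, and we have added no phosphine or amine to build a bright copper emitter. Residual parent would have to be an extraordinarily efficient solution emitter for a titanocene. With one band and one decay as well, an impurity is unlikely. An excitation spectrum matching the absorption would be easy corroboration.

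Could the complex instead fall apart during measurement? Alkynyl titanocenes can photolyse through carbon-carbon coupling, but binding CuBr between both alkynes restrains that motion, and THF competes poorly with this chelating pocket. We would need substantial conversion or a bright product to change the reading, and neither is likely during brief measurements.

So we can conclude that the adduct has a weakly emissive, microsecond excited state in room-temperature solution, most reasonably a triplet. Titanium(IV) has no d electrons, so the natural assignment is charge transfer to titanium, with the broad band suggesting a distorted excited geometry. The state lives long enough for bimolecular energy or electron transfer to be plausible. These data alone don't apportion the donor character among Cp*, arylalkynyl and CuBr, or show that xylyl bulk causes the long lifetime.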